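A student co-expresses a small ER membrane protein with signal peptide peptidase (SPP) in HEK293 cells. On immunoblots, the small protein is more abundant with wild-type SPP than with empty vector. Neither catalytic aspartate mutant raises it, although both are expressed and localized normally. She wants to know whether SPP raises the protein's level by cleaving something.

**1. Do the two mutants establish that cleavage is required?**

No. They show only that the aspartates are required. These residues can also help bind and protect an uncleaved partner, so either mutation may remove both functions.

**2. What should she add?**

She needs an inactive mutant that keeps both aspartates, such as one altered in the conserved PAL motif. She should confirm normal expression and localization, and no cleavage of a known substrate. For every construct, she should measure co-immunoprecipitation, corrected for target recovered, and calculate R = (mutant − vector)/(wild type − vector) from normalized target levels, with uncertainty across replicates.

**3. How should she read the outcome?**

If any inactive mutant gives R near one, proteolysis is unnecessary. If the PAL mutant does so while the aspartate mutants lose binding, protective binding is favored. If all lose the effect but still bind, proteolysis is favored. If all lose binding too, the question stays open. Evidence for protective binding comes from one protease and partner, so she must test her own pair.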